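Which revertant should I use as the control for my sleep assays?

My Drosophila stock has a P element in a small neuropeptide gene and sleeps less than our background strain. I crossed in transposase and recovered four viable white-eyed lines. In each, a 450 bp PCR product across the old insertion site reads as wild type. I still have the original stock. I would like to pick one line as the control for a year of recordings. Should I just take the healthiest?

Best answer: Sequence more of the locus before you choose. An excision line can be perfect at the insertion site and still carry an insertion or deletion of a few bases 1–2 kb away. Your read cannot reach that far, and a healthy fly could still have a damaged neuropeptide gene. That would compromise every comparison you make.

Prepare DNA from homozygotes. Design overlapping amplicons covering at least 2 kb on each side of the site, extended to include the promoter and the entire transcript. For a small gene, expect about 5 kb. Sequence all the products, because a tiny indel leaves a band looking normal.

Do the same for the original insertion stock and your background strain, since the reference assembly cannot tell you which differences were already present. Confirm any new change with an independent PCR, and choose a line that matches the parental flanks throughout.

The evidence for these distant lesions is slim, and their frequency and maximum distance are unknown. This comparison checks your own lines, so report the interval you covered.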